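What else could have moved your score?

A bacterial genome may seem to favour guanine-rich motifs when compared with a thoroughly scrambled copy. However, local concentrations of guanine generate such motifs by accident, and scrambling erases those concentrations, so uneven composition masquerades as enrichment.

An RNA sample may suggest that most cells silence the same X chromosome. If other chromosomes also show unequal expression of their two copies, possibly from sample mixing, that reading is unsafe. Both scores absorb a background trait.

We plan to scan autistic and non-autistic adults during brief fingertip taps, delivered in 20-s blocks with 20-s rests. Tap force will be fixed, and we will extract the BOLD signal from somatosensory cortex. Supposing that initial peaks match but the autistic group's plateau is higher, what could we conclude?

A plateau also absorbs a background trait, and inherits any group difference in it. Like patchiness or genome-wide imbalance, the undershoot following each tap enters uninvited. Weaker undershoots would leave the plateau higher, imitating reduced adaptation.

Since undershoots pile up during the block, matching peaks cannot establish that adaptation differs. The post-block signal supplies the control, though here it guides matching and is no test of sample quality.

1. Average 4–6 s (transient), 12–20 s (sustained) and 26–30 s (offset) after onset.
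2. If the higher plateau comes with a shallower offset, withhold the adaptation claim.
3. Compare offset-matched subgroups, and favour altered adaptation only if the gap remains with comparable transients.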